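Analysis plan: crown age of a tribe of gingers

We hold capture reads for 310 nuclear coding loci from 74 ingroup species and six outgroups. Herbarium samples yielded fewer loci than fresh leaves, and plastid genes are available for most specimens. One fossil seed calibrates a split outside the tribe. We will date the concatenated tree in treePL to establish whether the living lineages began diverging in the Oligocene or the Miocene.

The primary result will be a sensitivity range across six matrices. Bootstrapping one matrix omits processing effects, which can change crown depth relative to calibration depth enough to cross an epoch boundary without altering relationships.

We will align identical loci and samples with MAFFT and with codon-aware MACSE. Each alignment will be filtered to samples with at least 15%, 50% and 80% of loci, preserving taxa that define the crown and fossil nodes. Every matrix will receive its own branch lengths, smoothing cross-validation and dated bootstraps, with the calibration fixed. Plastid data will be dated separately.

Non-overlapping intervals will prompt inspection of depth ratios, outgroup alignments and long tips, followed by reruns on shared taxa that change one step at a time. We will then vary fossil age and clock model for the preferred, youngest and oldest versions.

All estimates and intervals will be tabulated, with data quality determining the preferred one. We will assign an epoch only if the defensible analyses agree.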